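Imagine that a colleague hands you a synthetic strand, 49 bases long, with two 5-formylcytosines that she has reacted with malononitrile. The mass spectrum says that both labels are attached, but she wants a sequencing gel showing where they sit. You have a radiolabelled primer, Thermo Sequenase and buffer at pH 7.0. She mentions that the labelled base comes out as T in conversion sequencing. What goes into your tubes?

Many of you will reach for extra dATP. But this enzyme accepts both A and G opposite the adduct, and A is the one that makes it pause. You would get truncated strands in every lane.

So turn dATP down to 37.5 µM and dGTP up to 150 µM, with the other two at 75 µM. That is the decision to remember. Then give the enzyme two hours at 60 °C.

Your four sequencing tubes get 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP. Since some ddGTP goes in opposite the adduct, you could mistake it for C. Add a fifth tube with 112.5 µM 3,7-dideaza-ddATP, which recognises the adduct at this pH, and a sixth with no terminator. Believe a position only when the fifth lane stands well above the sixth.

This is a qualitative method with little experience behind it, all on short synthetic DNA, so inspect that sixth lane. If it shows heavy pausing, shift further towards dGTP, keeping each ordinary terminator proportional to its dNTP.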